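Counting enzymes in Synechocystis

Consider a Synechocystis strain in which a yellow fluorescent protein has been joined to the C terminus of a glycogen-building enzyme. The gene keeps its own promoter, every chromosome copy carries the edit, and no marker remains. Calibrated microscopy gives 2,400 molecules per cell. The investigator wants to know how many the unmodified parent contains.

A tag can make a protein scarcer despite native regulation, and optical calibration cannot reveal the loss. Calculate the parent's count as 2,400/r, where r is the tagged-to-wild-type abundance ratio. In Synechococcus elongatus, limited evidence suggests that C-terminal mNeonGreen-3xFLAG costs about half the protein, so those counts are provisionally doubled. Another organism or tag needs its own ratio. Grow about four matched cultures of each strain, compare shared native peptides in whole-cell lysates by mass spectrometry, and normalize to the bulk proteome. Until then, report 2,400 as the fusion's abundance only.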